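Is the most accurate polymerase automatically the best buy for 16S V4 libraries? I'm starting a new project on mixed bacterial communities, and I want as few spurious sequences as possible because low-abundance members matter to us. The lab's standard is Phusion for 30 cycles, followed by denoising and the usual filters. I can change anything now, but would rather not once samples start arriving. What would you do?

No, because spurious sequences include chimeras as well as miscopied bases, and accuracy only tells you about the latter. Given a simple V4 mock and 30 cycles, Phusion and Q5 can cut base errors to about half of AccuPrime's while producing close to eight times as many chimeras. Those are hard to clear away afterwards. At that many cycles, anywhere from about one in ten to one in two can escape UCHIME.

I would spend six libraries on the decision.

1. Take a mock community whose sequences you know, and set up reactions with Phusion, AccuPrime and KAPA HiFi. The latter two are the ones to try first, at about 1–2% chimeras on such a mock.
2. Run each for 30 cycles and for 25, and measure how much product you get.
3. Sequence them alongside ordinary samples.
4. Have mothur's seq.error match the unfiltered reads to all chimeras the references can generate. Check how many of these your own filter would have passed.
5. Compare the denoised error rates too, as higher fidelity can retain a two- to threefold lead.
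6. Work out the minimum cycle number for your real samples. Shorter programs give fewer chimeras, but expect 15 cycles to be too few, and 20 to be marginal for some stool samples.

Is changing enzyme sure to work? No. The advantage is real for V4 in a simple mock, but it has not been shown to hold generally for rich communities, other regions or reactions tuned for each enzyme. KAPA is also said to struggle with yield and primer dimers, though that is only bench lore. Your six libraries will show what happens under your conditions.

If one alternative makes clearly fewer chimeras, with similar yield and errors you can live with, take it. If not, stay with Phusion. Use the minimum workable cycle number and leave the protocol unchanged until the project ends.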